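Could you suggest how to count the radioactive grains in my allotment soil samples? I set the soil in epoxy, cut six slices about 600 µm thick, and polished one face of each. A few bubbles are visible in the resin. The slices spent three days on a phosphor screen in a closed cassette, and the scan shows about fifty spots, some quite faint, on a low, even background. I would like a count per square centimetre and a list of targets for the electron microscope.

You can go ahead and count the spots above background. Bubbles in thick slices are a concern in high-voltage gas detectors, where surface air pockets can create false hotspots, probably by charging and discharging. There, each spot needs its counts checked against time. Your phosphor screen was exposed without counting gas or an applied field, so that cause is absent, and you need neither timestamps nor thinner slices.

Measure the background and its scatter over bare resin, choose a detection threshold, and apply it consistently to all six slices. Outline each distinct spot and record its position and background-subtracted intensity. Divide the number of spots by the exposed soil area.

Then align the scan with a photograph of each slice, and use those coordinates for electron microscopy and elemental mapping. Include some faint spots among your targets.

Report the result as detectable spots per square centimetre, along with the threshold, exposure time and thickness. Very weak or deeply buried grains can be missed, and close neighbours can merge.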